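At around 40% isopropanol, magnetic cleanup beads bind a single DNA strand under 40 nucleotides much less well than a longer one. The shorter strand leaves with the waste liquid, and an initially equal mixture comes off the beads dominated by the longer.

An antibody column can also choose among molecules. Used on soluble HIV envelope trimers, it can yield protein whose sugar attachment sites are fuller than in the total secreted trimer, possibly because missing sugars accompany faulty folding. The chemistry differs, but in both cases the output is the input weighted by each component's recovery.

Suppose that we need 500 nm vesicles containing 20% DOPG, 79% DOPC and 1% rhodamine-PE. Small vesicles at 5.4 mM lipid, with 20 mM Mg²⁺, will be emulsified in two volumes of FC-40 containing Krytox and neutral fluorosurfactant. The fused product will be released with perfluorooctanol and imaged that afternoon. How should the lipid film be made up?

Several components must pass through a separation, and their ratio will survive only if their recoveries are equal. Fusion and release take the place of the beads or antibody, with DOPG as the favoured species. DOPC and dye are retained about a third as well, perhaps through partitioning into the oil. Charge alone wouldn't predict this, since the dye is also anionic. A film made at the target ratio would probably give over 40% DOPG and too negative a surface.

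The film must therefore be calculated from retentions. Analyse a pilot and its starting mix by LC-MS with internal standards, take each lipid's final-to-initial ratio, and normalise to DOPG. Then divide each target by its retention. With values of 1, one third and one third, we get 20, 237 and 3 parts, or 7.7% DOPG, 91.2% DOPC and about 1.2% dye. The correction is untested and retention may vary with composition, so also prepare films on either side, and choose by LC-MS of the finished vesicles.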